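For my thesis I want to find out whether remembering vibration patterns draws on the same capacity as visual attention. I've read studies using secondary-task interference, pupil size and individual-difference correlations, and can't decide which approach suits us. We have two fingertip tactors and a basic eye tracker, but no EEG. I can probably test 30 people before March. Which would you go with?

I'd go with secondary-task interference, because it tests most directly whether the two compete, and 30 people gives you about 80% power for a medium within-person effect (dz of 0.53). Correlations would need well over 100 people, and pupil size reflects overall effort, so it can rise with both tasks even if they share no specific capacity.

Play a vibration pattern while the target dots are cued, have people track the moving dots for five seconds, then mark one dot while playing a second pattern. Only then ask one question at random: same pattern, or target dot? Starting and ending together matters because tracking placed inside a memory delay can get priority and look unaffected, though this is less certain for touch. I'd start with these settings:

- Use sequences of 200 ms pulses across the two fingers, comparing a short sequence of about three pulses with a longer one adjusted to give 75 to 80% correct.
- Have people track either one or four of eight identical dots, with speed adjusted to about 80% correct for four. This varies attention without changing the display.
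- Include each task alone, with the same stimuli and timing.
- Aim for about 40 responses per task in each condition, in counterbalanced blocks, which should fit into two sessions of about an hour.
- Mask the tactors with noise over headphones, and have people repeat a syllable throughout, or they may remember sounds or words instead of touch.

Shared capacity predicts that interference grows as either load increases. A fixed cost regardless of load points more towards the overhead of coordinating two tasks. Analyse both tasks, since people may protect one at the other's expense, and choose your smallest meaningful effect in advance so that an equivalence test can make a null result informative. These costs could also arise during encoding, so if your claim concerns storage alone, play the pattern before the cues and treat unaffected tracking as weak evidence of independence.

Use the eye tracker to check fixation and treat pupil size as an optional extra. If your interest is in selecting visual targets rather than sustaining attention on them, replace tracking with a difficult visual search.

Pilot on four or five labmates to preserve your sample. If the sequences prove too easy to recode verbally, switch to remembering a single vibration frequency, provided your tactors can vary it.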